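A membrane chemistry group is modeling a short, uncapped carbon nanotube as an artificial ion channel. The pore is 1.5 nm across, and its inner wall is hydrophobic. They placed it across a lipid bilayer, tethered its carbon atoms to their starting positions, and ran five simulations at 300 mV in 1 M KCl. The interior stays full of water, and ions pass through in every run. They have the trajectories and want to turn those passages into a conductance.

Begin with what determines whether an ion can pass. It needs a hydrated path, and hydration in a hydrophobic pore depends on the width and character of the wall. In a protein, mobile helices can close in and present more oily side chains, driving water out. Tethering them can preserve a current that the relaxed protein would lack. Here the wall is a single covalently bonded carbon cylinder. It has essentially the same diameter and surface whether tethered or free, so the existing trajectories can be analyzed directly.

First, establish the voltage. A uniform field E in a periodic box of height Lz does work qELz on a charge q carried through one box length. The voltage is therefore V = ELz. Confirm that the input used the whole box height.

Second, select the steady portion of each run. Plot cumulative crossings against time, drop any initial transient, and call the remaining duration t.

Third, count passages. An ion contributes when it enters one mouth and leaves by the other. Score passages along the field as +1 and those against it as −1, ignoring jumps across the periodic boundary. Call the totals NK and NCl.

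Fourth, convert counts to charge. Potassium carries +e and chloride carries −e, so Q = e(NK − NCl). Since current is charge per unit time, I = Q/t, and the conductance is G = e(NK − NCl)/(Vt). One net elementary charge per nanosecond corresponds to about 160 pA.

Fifth, average G over the five runs. Their standard deviation divided by √5 estimates the standard error.

The group can report that the model tube conducts, with this conductance at the stated voltage and salt concentration. The value depends on the carbon, water and ion parameters, and applying it at lower voltages requires checking that current scales linearly with voltage.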